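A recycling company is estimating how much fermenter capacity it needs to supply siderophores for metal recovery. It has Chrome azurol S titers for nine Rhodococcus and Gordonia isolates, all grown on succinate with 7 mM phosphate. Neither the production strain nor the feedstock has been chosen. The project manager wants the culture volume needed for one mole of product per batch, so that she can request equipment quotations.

Every titer comes from succinate at reduced phosphate, although the company is free to choose its medium. That restriction carries straight into the equipment estimate.

A batch contains N = V × T moles, so V = N/T before recovery losses. Write the measured titer as T = r × B, where B is the strain's best titer among practical media and r is the fraction reached here. The calculated volume is then too large by 1/r. Succinate can leave r near one for some strains and near zero for others, so even the apparent winner may be wrong. Glucose alone carries the same risk.

Estimate B by growing all nine on each substrate separately, plus benzoate if feasible, sampling on days 3, 5, and 9. Also test about 70 mM phosphate on several, since low phosphate alone may double or nearly triple the required volume.

Dilute full-phosphate supernatants and blanks fivefold in water. Convert (blank − sample)/blank at 630 nm using desferrioxamine B standards in equally diluted medium, and multiply by five. Use the highest titer for a rough volume, and confirm target-metal binding directly before ordering.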